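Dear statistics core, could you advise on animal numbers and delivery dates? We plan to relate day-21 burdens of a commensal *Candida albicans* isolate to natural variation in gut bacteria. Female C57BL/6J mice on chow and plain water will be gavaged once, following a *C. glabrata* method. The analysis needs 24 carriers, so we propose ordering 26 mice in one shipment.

Dear colleague,

Your numbers treat nearly every animal dosed as an animal colonized. When an organism has to establish itself among existing inhabitants, that proportion is an unknown, and it may not transfer between species or buildings.

Here it determines your usable sample. If only half the mice retain the isolate, you'll have 13 carriers and could miss a real association. Burdens near the detection limit would shrink that number further.

We can't say how your isolate will behave. Even for *C. glabrata*, three-week carriage after 10⁸ cells, at about 10³ CFU/g of cecum, is one facility's result. Untreated mice elsewhere can clear similar doses in under a week, and why remains open.

Please schedule a three-week pilot, plus acclimation, before the main order. Use several cages with your intended supplier, diet and dose, and house saline controls separately. Keep the water plain, since antibiotics would distort the variation you're studying. Plate stool twice weekly and the cecum on day 21, including undiluted homogenate, aiming for a limit of 200 CFU/g or better.

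If most mice plateau and stay positive while controls remain negative, divide 24 by the positive fraction and add a margin for uncertainty and cage effects. At three-quarters positive, that means at least 32 mice. If few stay positive, check viability and sensitivity, and hold the order.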